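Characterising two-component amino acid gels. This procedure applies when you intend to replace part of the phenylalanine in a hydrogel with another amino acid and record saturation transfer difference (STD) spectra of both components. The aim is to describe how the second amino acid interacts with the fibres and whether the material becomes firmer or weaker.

Phenylalanine's STD decreases in mixtures that stiffen, soften or stay the same, so the decrease alone cannot establish displacement.

1. Prepare an additive-free control at the mixture's phenylalanine concentration, because dilution could contribute. For 5:1 mixtures totalling 303 mM, use about 253 mM. Age both for 24 hours in D₂O.
2. Quantify dissolved phenylalanine against a coaxial standard with a 10-second recycle delay, to reveal any net release.
3. Saturate at 0 ppm for 0.25–6 seconds, referencing at 40 ppm. Fit (I₀ − Isat)/I₀ to STDmax[1 − exp(−kt)]. Compare STDmax × k to limit relaxation and rebinding bias.
4. Treat agreement within about 10% as dilution or noise. For lower values, suspect softening if more gelator is dissolved; otherwise, net displacement is unlikely.
5. Run wet-gel carbon-13 cross-polarisation magic angle spinning, since broad additive peaks plus STD resembling the gelator's support incorporation. Add powder diffraction, because separate crystals also give signals.
6. Incorporation need not stiffen a gel, so classify it as firmer, weaker or unchanged by rheology.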